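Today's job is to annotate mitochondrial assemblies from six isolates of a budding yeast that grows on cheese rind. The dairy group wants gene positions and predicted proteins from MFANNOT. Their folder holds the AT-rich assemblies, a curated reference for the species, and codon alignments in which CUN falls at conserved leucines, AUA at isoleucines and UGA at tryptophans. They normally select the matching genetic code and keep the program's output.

Is there any reason to depart from their routine? There would be if the matching code were table 3, as it is in Saccharomyces. With that table, MFANNOT treats AUA as a possible initiator and tends to push starts into upstream AT-rich DNA. One then has to locate genes under table 4 and translate them afterwards with the real code.

Here, though, the alignments show leucine for CUN, isoleucine for AUA and tryptophan for UGA. That is table 4 already. The setting responsible for the false starts never comes into play, and the proteins MFANNOT writes will have the right amino acids. Translating them again would only reproduce the same file.

So I'll run the six assemblies with `-g 4` and keep both the coordinates and the proteins. My review will be the ordinary one: the expected genes should be present, begin with AUG and agree in length with the reference, and any introns should have sensible boundaries. Then the files can go back to the dairy group.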